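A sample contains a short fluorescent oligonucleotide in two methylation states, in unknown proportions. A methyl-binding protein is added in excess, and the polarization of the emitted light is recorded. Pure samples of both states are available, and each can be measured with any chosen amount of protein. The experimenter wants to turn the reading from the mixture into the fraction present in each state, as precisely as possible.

Let P be the protein concentration. With simple binding and excess protein, a probe of dissociation constant K has bound fraction P/(P + K). Assume both probes have similar free and bound signals and unchanged brightness. Their separation, as a fraction of the full polarization span, is then approximately

W = P/(P + Ktight) − P/(P + Kweak).

Too little protein binds neither probe, and too much binds both. Setting dW/dP to zero gives P = √(Kweak × Ktight). Substituting this, with r = Kweak/Ktight, gives

Wmax = (√r − 1)/(√r + 1).

Tenfold selectivity thus yields about 52% of the span, and hundredfold yields 82%. Crucially, when r is 1, no protein concentration yields any window.

This is why defaulting to physiological buffer can fail. A GST fusion of three MBD1 domains has r near 1 at 150 mM NaCl despite a large binding signal. The likely cause is electrostatic attraction shared by both probes. Salt screens that attraction and raises r, but it also raises the constants and hence the optimal P. For fully methylated versus hemimethylated DNA, start at 400 mM NaCl and 1.5 µM fusion. Whether competitor DNA could replace the salt is unknown.

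The procedure follows from these relations.

1. Hold each probe at 10–20 nM in 20 mM HEPES, pH 7.4, adding 0.5 mM each of EDTA and DTT for this pair.
2. Titrate protein to several micromolar at salt concentrations spanning 150 to at least 400 mM.
3. Fit both constants, and select a high r at which the preferred probe still approaches saturation.
4. Set P near √(Kweak × Ktight).
5. Measure known 0–100% mixtures after 10–15 minutes. If the signal S is linear, the unknown fraction is (S − S0)/(S100 − S0).

Agreement between laboratories is incomplete, and single domains may need less salt, so measure r afresh for each construct and sequence.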